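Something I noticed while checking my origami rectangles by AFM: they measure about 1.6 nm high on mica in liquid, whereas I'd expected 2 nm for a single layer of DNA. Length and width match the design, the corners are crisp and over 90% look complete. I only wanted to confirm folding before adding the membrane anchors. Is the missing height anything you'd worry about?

No, I wouldn't worry. A height of 1.6 nm is normal for single-layer origami on mica in liquid. The tip compresses the DNA slightly, and adsorption and electrostatic forces between tip and surface also affect the reading, so values of roughly 1.5 to 2 nm are routine. Correct dimensions, crisp corners and over 90% complete structures are much better evidence of folding, so go ahead with the anchors.

If you want a better height for a figure, use the lowest force that still tracks the surface and mask the rectangles when flattening the image. It may creep towards 2 nm, but there's no need to repeat the experiment for that.

AFM won't reliably show individual missing staples or anchor handles, so the next useful check is anchor attachment. If you're hybridising anchors to handles, remove excess staples first, since free handle strands compete for them. Start with about two anchor strands per handle for an hour at room temperature, then compare with the unmodified rectangles on a 1 to 1.5% agarose gel containing around 11 mM magnesium chloride. A fluorescent anchor strand will confirm attachment when the mobility shift is too small to see.

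Keep some of this batch as your anchor-free control. Hydrophobic anchors can make well-folded rectangles stick together, so new smearing or material in the well would point to aggregation, which fewer anchors usually reduces.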